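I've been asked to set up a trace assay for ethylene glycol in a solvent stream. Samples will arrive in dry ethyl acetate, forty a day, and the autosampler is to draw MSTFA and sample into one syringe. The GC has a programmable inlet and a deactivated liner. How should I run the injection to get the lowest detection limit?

The injection has to make a product, and my instinct is to hurry it with heat. But forcing a step can strengthen whatever competes with it, until output falls. Yeast engineered to destroy a chosen protein can clear it less thoroughly when given more of the receptor responsible, possibly because the surplus separates partners it should join.

My competitor would be evaporation. MSTFA boils around 130 °C and probably leaves a hot liner early, which would cost me sensitivity.

Chloropropanols can respond best near 100 °C, well below the usual 200–250 °C, though still at under half yield. Not every lab sees this, and for glycol it's only a suspicion. I'll scan 50–250 °C, four injections per setting, comparing raw areas with a standard silylated in a sealed vial at 70 °C for an hour. I'll also try a 60 °C start, ramping at 2 °C/s to 250 °C with 120 seconds splitless, which can improve chloropropanol yields further. I'll keep whichever gives the largest repeatable peak.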